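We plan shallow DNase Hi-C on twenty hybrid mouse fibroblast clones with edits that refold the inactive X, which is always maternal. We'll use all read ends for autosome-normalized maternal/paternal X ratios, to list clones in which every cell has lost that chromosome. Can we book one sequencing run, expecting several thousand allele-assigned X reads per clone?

Your clones differ in a trait that may feed the score, and that can single out the wrong ones. Plants chosen for little stunting can carry more fungus, probably because developmental speed influences both. In Hi-C, pairs within a chromosome can raise the inactive X's apparent abundance by a tenth or a fifth, probably through folding, and mimic a partial gain.

To mislead you, though, that shift must be comparable to the difference you seek. You want complete loss. An absent chromosome makes no contacts to overcount, so those clones will read near zero, while clones retaining it throughout will read around one or above. Thousands of reads separate those easily. Book the single run, count all the ends, and list the clones near zero.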